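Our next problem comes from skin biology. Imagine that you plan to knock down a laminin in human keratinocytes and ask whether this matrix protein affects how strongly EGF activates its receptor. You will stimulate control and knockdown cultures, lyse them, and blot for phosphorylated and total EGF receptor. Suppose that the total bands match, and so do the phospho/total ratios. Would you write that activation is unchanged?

A lysate mixes surface receptors with internal ones, but added ligand reaches only those on the surface. That can hide a real difference. Cultured myotubes lacking the matrix protein ColQ have normal total MuSK, with around 40% less of this kinase exposed. Their response to agrin looks normal as phospho/total, yet is substantially higher when calculated per surface receptor.

Such masking isn't established for other matrix proteins and receptors, so check your keratinocytes. Keep extra dishes of both cultures free of EGF, since activation can pull receptors inside. Label the intact cells with membrane-impermeable biotin reagent, lyse, capture on streptavidin, and blot for the receptor. Normalize to a surface control such as transferrin receptor, and measure total receptor in the input.

Then compare surface/total between the cultures. If the fractions agree within error, phospho/total is adequate. If they differ and the totals are equal, express everything relative to control and divide phospho/total by the surface level, which gives an index of phosphorylation per accessible receptor. Show the ratio, the surface level and the index, and write your sentence from all three.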